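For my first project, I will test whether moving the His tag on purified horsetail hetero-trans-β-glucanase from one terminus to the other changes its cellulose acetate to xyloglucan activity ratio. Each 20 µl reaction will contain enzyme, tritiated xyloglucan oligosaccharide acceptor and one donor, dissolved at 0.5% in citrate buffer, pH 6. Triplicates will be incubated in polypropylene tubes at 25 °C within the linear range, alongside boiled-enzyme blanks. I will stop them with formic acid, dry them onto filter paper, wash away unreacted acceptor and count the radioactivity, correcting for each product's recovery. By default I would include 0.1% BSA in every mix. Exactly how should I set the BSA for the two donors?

BSA is there mainly to stop your dilute enzyme from sticking to the tube or losing activity. A 20 µl reaction wets roughly 0.3 cm² of polypropylene, which can take up something like 100 ng of protein. That could be much of your enzyme, and the loss might differ between tag positions or between donors. At 0.1%, you have 20 µg of BSA per tube, over a hundred times what is needed to coat that surface, so your default covers this comfortably.

The next question is whether BSA could favour one donor. With insoluble cellulose, it could change how much enzyme adsorbs to the fibres, which would complicate a comparison with soluble xyloglucan. Both of your donors are dissolved, however, so there is no fibre surface to block. Each reaction also contains 100 µg of donor, five times the mass of BSA, and albumin has no strong affinity for these neutral polymers or for the oligosaccharide acceptor. Appreciable substrate sequestration is therefore unlikely. Any modest effect of BSA on one donor that is shared by both constructs will cancel when you compare their ratios.

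After you add formic acid, BSA might trap a little label on the paper, but 20 µg is tiny beside the milligrams of paper under the spot. Your boiled-enzyme blanks contain the same BSA and will measure that background, while your recovery correction deals with the two products being retained differently. At about 15 µM, BSA will also barely affect the pH of a normal citrate buffer.

None of this gives you a reason to treat the donors differently, and the risk of BSA creating a false tag effect is small. Go ahead with 0.1% w/v final BSA (1 mg/ml) for both donors, both constructs and all blanks. For example, 2 µl of a 1% stock in each 20 µl reaction gives exactly that.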